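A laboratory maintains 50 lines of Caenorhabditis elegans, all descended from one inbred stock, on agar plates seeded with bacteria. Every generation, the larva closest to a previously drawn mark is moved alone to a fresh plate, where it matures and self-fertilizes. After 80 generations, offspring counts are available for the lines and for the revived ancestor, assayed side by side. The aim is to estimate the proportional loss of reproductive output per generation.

Begin with what happens between bottlenecks. A microbial founder divides for many generations, producing a colony with a growing rim and a starved center. Repeatedly sampling one region selects among those descendants, which is why such colonies should be resuspended whole before transfer.

Here, one animal founds each generation. No colony of competing descendants develops between transfers, so there is nothing to resuspend, and the standard calculation applies.

Let U be the number of new mutations destined to fix per line per generation, and s their average proportional cost when homozygous. After t generations, a line carries about Ut of them. If their effects are small and additive, mean output is

W(t) ≈ W(0) × (1 − Ust).

Rearranging gives the loss per generation:

Us ≈ [1 − W(t)/W(0)]/t.

Divide the average of the line means by the ancestral mean, subtract that ratio from one, and divide by 80. Calculate uncertainty using lines as replicates, including the error in the ancestral mean. This estimates the product Us, without separating its factors.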